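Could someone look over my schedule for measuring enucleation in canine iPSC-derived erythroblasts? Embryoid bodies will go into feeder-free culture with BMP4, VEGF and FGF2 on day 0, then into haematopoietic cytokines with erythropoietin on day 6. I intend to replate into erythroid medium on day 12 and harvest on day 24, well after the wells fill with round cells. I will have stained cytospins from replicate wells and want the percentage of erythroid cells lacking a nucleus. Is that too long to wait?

Day 24 is the right harvest for this measurement. A long wait is a problem when someone wants CD34+CD45+ cells from these cultures. In the line characterised with this protocol, those cells appear mainly on days 6–7 and are undetectable by day 9, so they should be collected on day 7. Your endpoint is enucleation, which requires late erythroblasts, and the continued erythroid maturation is just what you need.

1. Plate the embryoid bodies in BMP4, VEGF and FGF2, and count that as day 0.
2. On day 6, change to medium with canine SCF, human TPO and human FLT3L at 50 ng/mL each, canine IL-3 and IL-6 at 5 ng/mL each, and canine erythropoietin at 3 U/mL.
3. On day 12, replate into your erythroid medium.
4. Let the round cells accumulate. They peak around day 18 and are almost all erythroid by then. That would be the day for a bulk harvest, but you should carry on to obtain later stages.
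5. On day 24, collect each replicate well separately, count the viable cells, and prepare and stain your cytospins.
6. Score intact erythroid cells as nucleated or enucleated, leaving out debris and free nuclei. For each well, divide the enucleated count by the total erythroid count and multiply by 100.
7. Report the percentages with their spread between wells and the number of cells scored.

Expect mostly nucleated late erythroblasts, since few cells enucleate under this protocol. A low percentage does not by itself mean that you chose the wrong day. It does mean that you should score many fields, so that the estimate does not hang on a handful of cells. Keep your schedule and harvest on day 24.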